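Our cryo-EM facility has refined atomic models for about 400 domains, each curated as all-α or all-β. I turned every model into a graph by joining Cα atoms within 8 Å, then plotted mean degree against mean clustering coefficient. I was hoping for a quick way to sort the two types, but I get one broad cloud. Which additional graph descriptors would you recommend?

Best answer: Try your present descriptors at shorter distances first. At 8 Å, helices and sheets are both full of triangles. Around 5.5 Å, contacts two and three residues apart still close triangles in helices, while sheets close few, which is probably why the classes pull apart there.

Rebuild the graphs from 5.0 to 8.5 Å, using 0.1 Å steps up to 6 Å and keeping chain neighbours. Coarse steps can miss the window, because by 5.0 Å little besides the backbone survives.

For each graph, take k = 2 × links/residues and C, the residue average of 2t/[d(d−1)], where d counts neighbours and t counts links between them. Fit a logistic regression on k and C at every distance, select the distance on training families, and score each class on unseen families. Report the range that works.

Support for this comes from ligand-free crystal structures better than 2 Å. Coordinate error could blur such a narrow window, so check your best and worst resolved models separately. Keep mixed folds out, since they overlap both classes.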